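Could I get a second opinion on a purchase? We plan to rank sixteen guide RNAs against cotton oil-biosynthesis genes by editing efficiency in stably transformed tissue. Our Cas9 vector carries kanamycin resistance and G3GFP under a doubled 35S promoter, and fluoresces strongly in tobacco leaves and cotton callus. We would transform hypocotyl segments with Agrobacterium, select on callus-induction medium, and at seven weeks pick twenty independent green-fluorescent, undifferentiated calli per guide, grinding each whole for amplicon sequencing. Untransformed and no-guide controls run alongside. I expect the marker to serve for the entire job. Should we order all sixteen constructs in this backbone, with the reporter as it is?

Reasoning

The reporter has one task here, which is to identify transformed, undifferentiated callus at seven weeks. The first concern is that 35S-driven expression can weaken through silencing or vary as tissue differentiates. That would matter in a project continuing through somatic embryogenesis to regenerated cotton plants. This experiment ends well before then, and the vector already fluoresces strongly in the very tissue to be picked. Occasional silencing would mainly reduce the number of eligible calli.

Mistaken identification is the next possibility. Browning cotton tissue can autofluoresce, but the untransformed controls show what that background looks like. Transient expression should have largely faded by seven weeks, and residual Agrobacterium is unlikely to mimic fluorescence throughout a growing, kanamycin-resistant callus.

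Could the picking distort the ranking? Green calli may favor insertions that also express Cas9 well, but the same backbone and selection apply to every guide. Each callus may be a mosaic of edited and unedited cells, which whole-callus amplicon sequencing captures as an edited fraction, while twenty independent samples help average out insertion effects. Guides with very similar efficiencies may remain tied, though changing the reporter would not separate them. Disrupting lipid genes could affect growth if a target is essential for membrane synthesis, but that is less likely for storage-oil genes and is again independent of the marker.

The existing fluorescence in cotton callus is the most relevant evidence available, and it makes the marker very likely to last for the whole job. Order all sixteen constructs in this backbone with the reporter unchanged.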